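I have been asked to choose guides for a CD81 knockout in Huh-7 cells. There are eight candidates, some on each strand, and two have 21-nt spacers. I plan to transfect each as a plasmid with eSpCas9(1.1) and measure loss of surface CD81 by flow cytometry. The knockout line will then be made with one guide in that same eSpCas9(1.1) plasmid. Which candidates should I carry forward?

Before I throw out any low scorers, I should think about when that is a mistake. It loses useful guides when the screen uses a high-specificity nuclease but the real edit uses paired D10A nickases. A poor cutter, even one with a 21-nt spacer, can do well there alongside a partner on the opposite strand.

My list looks a bit like that case, with both strands covered and two long spacers. But this line will be made with one guide and the nuclease. Both cutting domains have to work, and there will be no partner to help. The screen measures exactly the activity I need, so I can take its ranking at face value.

1. I will confirm that every target and PAM is present in our cells and that the constructs are correct.
2. I will transfect each guide separately with eSpCas9(1.1), in replicate and with the same total DNA, so that the wells are comparable.
3. I will include a non-targeting guide to set the background and a guide already known to work to check delivery and editing. If that positive control fails, I will sort out the assay before judging any candidates.
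4. Once existing CD81 has had time to turn over, I will stain all the samples together and score the negative fraction using the same gates.
5. I will rank the guides by that fraction. The two 21-nt guides get the same treatment as the others, staying if they cut well and going if they do not.
6. Among the strong ones, I will favour the guide with the fewest worrying predicted off-target sites and hold a second as a backup.

Nickase wells would tell me about an enzyme I am not going to use. I will run the ordinary nuclease screen, drop the weak guides and make the line with the best one.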